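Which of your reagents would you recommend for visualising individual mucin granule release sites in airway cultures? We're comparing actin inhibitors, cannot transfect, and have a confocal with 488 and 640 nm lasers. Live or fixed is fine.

I don't supply reagents, but I'd use anti-MUC5AC (clone 45M1) with an Alexa Fluor 647 secondary on fixed, unpermeabilised cultures. Gently wash off accumulated mucus, allow recovery, stimulate with 100 µM ATP for one to five minutes, and fix in 4% formaldehyde. Start at 1:200, then permeabilise and add 488 phalloidin.

- Use anti-MUC5B as well if that mucin dominates your cultures.
- For live timing, try FM1-43 at 2 to 4 µM with the 488 laser, although it also labels the apical membrane.
- Fluorescent wheat germ agglutinin is cheaper but also stains the glycocalyx.

Keep antibodies and lectins out during stimulation, because cross-linking can trap mucin and mimic an inhibitor effect. Include unstimulated and vehicle controls, and shorten the stimulus if spots merge. Jasplakinolide competes with phalloidin, so interpret that stain cautiously.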